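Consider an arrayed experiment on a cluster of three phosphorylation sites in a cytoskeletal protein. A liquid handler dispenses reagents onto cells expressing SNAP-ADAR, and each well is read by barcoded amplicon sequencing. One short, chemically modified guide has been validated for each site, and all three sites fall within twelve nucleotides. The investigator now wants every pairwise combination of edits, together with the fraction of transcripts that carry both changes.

Build the combinations from the existing stocks. Program the handler to place both guides in one transfection mix, each at its validated dose. Designing a dual-site guide for every pair, or scheduling separate deliveries, assumes that overlapping guides block each other. Short SNAP-ADAR guides instead appear to dissociate after editing, leaving the altered transcript available to the next guide. Their chemical stability says little about how long they stay bound.

Direct evidence covers very little ground, so include a check on the plate. Run each guide with a non-overlapping, enzyme-recruiting partner at the same total dose, since all guides share a limited supply of editor. Sequester residual guides with complementary DNA before reverse transcription, then calculate G/(A+G) from the read counts at each site. Losses with every partner call for dose titration. Reserve staggering or redesign for pairs that fall below their matched controls.

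Finally, divide the reads with G at both sites by all reads covering both. This gives the doubly edited fraction, which equals the product of the two yields if editing is independent.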